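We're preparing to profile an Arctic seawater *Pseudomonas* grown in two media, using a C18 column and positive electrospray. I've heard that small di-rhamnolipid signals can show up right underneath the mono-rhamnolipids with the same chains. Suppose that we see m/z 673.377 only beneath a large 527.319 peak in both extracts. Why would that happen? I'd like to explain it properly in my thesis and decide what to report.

The likeliest reason is that some molecules lose rhamnose in the electrospray source and the released sugar attaches to intact mono-rhamnolipids. The product would be 146.058 Da heavier and would necessarily share the mono-rhamnolipid's retention time. That mechanism has not been proved, so present it as a probable explanation.

You can be firmer about the observation. In an Arctic *Pseudomonas* strain, these weak signals accompany the same-chain mono-rhamnolipids in more than one medium, in analytical and preparative runs alike, and they enter molecular networks. NMR identifies the purified material as mono-rhamnolipid, with no di-rhamnolipid detectable. A little real di-rhamnolipid, unresolved and below NMR's sensitivity, could also account for the signals. You therefore shouldn't write that your strain is unable to make it.

Your reporting decision doesn't have to wait for the mechanism.

1. Choose a gradient on which mono- and di-rhamnolipid standards come apart cleanly.
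2. Run the standard mixture and both extracts, matching their mono-rhamnolipid loads approximately.
3. Display 527.319 and 673.377 together. A small 673 signal below the resolved mono standard means that your instrument forms the ion, although it doesn't reveal the chemistry responsible.
4. Search both extracts for a separate 673 peak at the di standard's retention time, and count it if present. Compare your other same-chain pairs in the same way.
5. Purify the large peak and count its anomeric signals by NMR. Expect one for a mono-rhamnolipid, at roughly 4.6–4.8 ppm for the proton and 99–100 ppm for the carbon.

Further accurate-mass or MS/MS work won't tell you whether the heavier molecule was in the vial. Nor should you assume that 527 is merely its fragment, which could write your main product out of the thesis.

If 673 remains confined to the mono peak, report Rha-C10-C10 and describe the heavier ion as a suspected artifact, possibly formed during ionization.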